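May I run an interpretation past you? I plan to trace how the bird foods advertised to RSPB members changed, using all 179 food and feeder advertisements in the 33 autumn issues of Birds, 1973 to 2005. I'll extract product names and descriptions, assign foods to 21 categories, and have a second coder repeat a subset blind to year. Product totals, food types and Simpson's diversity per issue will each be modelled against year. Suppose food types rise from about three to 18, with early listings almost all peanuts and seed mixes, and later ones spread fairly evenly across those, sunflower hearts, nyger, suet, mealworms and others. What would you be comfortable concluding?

Let's start by matching the source to the question. We want to know what was advertised to RSPB members, and we have every relevant advertisement in 33 autumn issues of their magazine. That is a direct record, with season held constant.

We should then ask whether later issues simply contain more advertisements, giving more chances to encounter each food. We average about five per issue, so a thin early issue could miss a few types. But to turn three into 18 through sampling alone, we would need a broad early range that kept being missed. In that case different foods would surface in different early issues, whereas we keep finding peanuts and seed mixes. The later evenness also matters, because Simpson's diversity responds little to a few rare additions. Plotting advertisement numbers alongside the results will give readers that context.

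Next, could we be counting new names for old foods? Richer descriptions might split a generic seed mix into a few categories. However, nyger, suet and mealworms are physically different foods, and fixed categories with a second coder blind to year limit drift in classification. Relabelling might inflate product totals, but it could hardly supply 15 extra food types.

So we can comfortably conclude that the foods advertised in autumn issues of Birds diversified substantially between 1973 and 2005, from a range dominated by peanuts and seed mixes to one with roughly six times as many types, much more evenly represented. Quantities bought and effects on birds would need their own data.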